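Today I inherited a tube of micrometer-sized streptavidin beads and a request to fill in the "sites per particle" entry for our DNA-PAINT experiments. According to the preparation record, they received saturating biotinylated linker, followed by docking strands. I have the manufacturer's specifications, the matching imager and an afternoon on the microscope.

I need the sites that imagers can reach, which may number hundreds, about a thousandth of the specification. That expectation comes from one product, so I will measure mine. I will image whole beads with HILO and astigmatism, keeping k_on × c × t near one for imager concentration c and duration t. After merging consecutive localizations into events, I will simulate the kinetics for different site numbers and find which reproduces each bead's total. My entry will state the assumed origami on-rate, since the count depends on it.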